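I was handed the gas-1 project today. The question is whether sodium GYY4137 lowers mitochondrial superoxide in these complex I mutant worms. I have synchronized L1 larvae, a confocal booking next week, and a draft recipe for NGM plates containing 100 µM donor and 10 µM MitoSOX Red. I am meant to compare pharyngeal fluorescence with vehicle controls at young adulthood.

The light I collect will come from dye that survived on the agar, entered a worm, and was oxidized. That first requirement worries me, because GYY4137 can quench MitoSOX at these concentrations. I could get almost black worms with unchanged superoxide, and neither unstained animals nor an oxidant control would warn me.

The evidence is thin, so I will first inspect worm-free plates carrying vehicle or donor, each with and without dye. Fresh dye is faint, so I also need those mixtures in buffer with xanthine and xanthine oxidase. If (dye with donor − donor alone) / (dye with vehicle − vehicle alone) falls clearly below one, they are incompatible.

Above all, I must split that recipe. I will pilot growing worms on donor alone, washing three times in M9, staining briefly in darkness on donor-free 10 µM MitoSOX plates, and clearing for an hour on plain seeded plates.

Controls dipped in donor before washing will test carryover, though not internalized donor. Before believing a decrease, I want membrane potential measurements and agreement from a genetically encoded sensor.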